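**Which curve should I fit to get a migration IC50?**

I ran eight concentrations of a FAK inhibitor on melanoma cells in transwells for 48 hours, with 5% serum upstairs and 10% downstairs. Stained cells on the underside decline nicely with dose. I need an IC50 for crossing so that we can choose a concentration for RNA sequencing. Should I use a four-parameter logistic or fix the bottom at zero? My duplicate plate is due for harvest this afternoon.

**Best answer:** Hold off fitting until you have counted the duplicate's lower wells. FAK inhibition can alter anchoring, so your curve might describe cells falling off after crossing.

For each well, add underside cells, floor cells, and viable cells pelleted from the lower medium. Turn microscope counts into whole-surface totals first, because the floor is much larger than the membrane. Plot that sum against dose. If it declines, and viability and division are unaffected, fit your logistic to it. If it stays flat, the drug probably weakens attachment, and these doses give you no crossing IC50.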